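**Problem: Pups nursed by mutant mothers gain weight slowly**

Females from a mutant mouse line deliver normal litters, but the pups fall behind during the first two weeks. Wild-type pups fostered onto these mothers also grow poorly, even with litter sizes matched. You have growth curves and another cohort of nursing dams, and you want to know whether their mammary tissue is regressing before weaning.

Most people would first remove the inguinal #4 gland and stain it for involution markers. A normal result there cannot settle the question. Pups feed from five gland pairs that can regress independently, and the thoracic #3 glands can be severely involuted while the same dam's #4 glands have normal markers. **Make both #3 and #4 primary samples.**

1. Record pup deaths and which teats are suckled. At necropsy, inspect and photograph all five pairs before removing any.
2. Collect and weigh #3 and #4 from every dam, along with any abnormal gland and the matching control gland. Never pool or substitute positions. Keep small or unsuckled glands, since they may hold the answer.
3. Fix one side and snap-freeze the other, using the same sides in all genotypes. If left and right look different, split each gland between the treatments. Before freezing, trim muscle from #3 and remove the lymph node from #4.
4. At both positions, measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein.
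5. Compare genotypes at each position, counting each dam once. To claim a regional effect, test whether the within-dam difference, #3 minus #4, depends on genotype.

Diagnose involution where alveolar loss comes with raised pSTAT3, more cell death and reduced pSTAT5. Strong β-casein staining does not prove that pups receive enough milk.

If #3 has regressed, consult the suckling records, because abandoned glands involute locally and pup loss may be cause or consequence. Examine #3 in virgin and late-pregnant females to check that it developed properly. If both positions are normal, turn to milk composition, ejection and maternal care.

Evidence for this mismatch is limited, and its frequency and mechanism are unknown. Your own paired samples will show whether it occurs in your line.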